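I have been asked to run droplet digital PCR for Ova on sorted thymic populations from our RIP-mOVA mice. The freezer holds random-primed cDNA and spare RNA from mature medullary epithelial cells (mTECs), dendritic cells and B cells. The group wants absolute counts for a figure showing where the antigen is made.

Droplets will count cDNA from either RNA strand. Ordinary qPCR finds Ova in several RIP-mOVA antigen-presenting subsets, including dendritic cells, possibly through antisense transcription, although RIP-OVAhi is positive only in mature mTECs. Neither the promoter nor tolerance experiments can therefore vouch for our line.

I'll reverse-transcribe each population's spare RNA separately with the reverse primer for sense copies (S) and the forward primer for antisense copies (A). After subtracting a no-primer reaction containing enzyme, I'll report S and S/(S+A). This safeguard needs validating, so I'll also locate sense RNA in situ.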